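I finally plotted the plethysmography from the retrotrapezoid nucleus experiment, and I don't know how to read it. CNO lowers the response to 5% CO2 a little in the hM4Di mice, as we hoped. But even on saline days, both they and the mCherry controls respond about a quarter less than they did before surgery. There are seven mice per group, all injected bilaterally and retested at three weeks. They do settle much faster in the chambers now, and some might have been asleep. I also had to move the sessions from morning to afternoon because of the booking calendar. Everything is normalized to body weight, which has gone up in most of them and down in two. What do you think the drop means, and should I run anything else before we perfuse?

The shared drop most likely reflects testing conditions. Calm or sleeping mice respond less to CO2 than alert ones, time of day shifts the response, and dividing by a larger weight lowers it further. Your CNO result can still stand, provided the CNO minus saline difference is larger in hM4Di mice than in controls.

Reanalyze first. Plot each mouse's unnormalized ventilation, frequency and tidal volume in air and CO2, using only quiet wakefulness as best you can identify it. If the drop disappears, you have your explanation.

Before perfusing, I'd run one morning session without CNO, matching the original acclimation time, verifying the gas and calibration, and scoring wakefulness on video. Include similarly habituated unoperated littermates if available. Recovery would point to time of day or sleep.

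The less likely possibility is damage to the retrotrapezoid nucleus from the injections or viral expression, which would affect both groups. Check whether the two mice that lost weight have the largest deficits. Weigh them daily, and call your vet promptly for continued loss or labored breathing.

Either way, add Phox2b, NeuN and Iba1 to the histology, with an uninjected brain for comparison. Neuron loss or inflammation beyond the track would mean lowering the titer or volume next time, and could partly explain the small CNO effect.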